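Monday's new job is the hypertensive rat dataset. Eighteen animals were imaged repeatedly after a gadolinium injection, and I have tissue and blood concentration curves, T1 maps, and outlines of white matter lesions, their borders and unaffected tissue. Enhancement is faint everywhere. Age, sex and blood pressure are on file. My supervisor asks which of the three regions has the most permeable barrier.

Slow tracer uptake depends on both how permeable the vessel wall is and how much wall there is. The Patlak slope, PS, approximates their product, so ranking slopes will not rank permeability. The intercept, plasma volume (vp), helps only partly, since a wide vessel contains more plasma per unit of wall than a narrow one.

My plan has six steps, and the fourth matters most.

1. I will exclude cerebrospinal fluid from the lesion outlines, for instance where fluid probability exceeds 0.05.
2. I will estimate PS and vp from each rat's region-averaged curves.
3. I will compare both across regions and plot one against the other, looking for overlapping ranges and straight, roughly parallel trends. Findings on lesion vp, border vp and border PS conflict between labs, so I need to establish each direction here.
4. I will fit `mmrm(PS ~ region + vp + us(region | rat), data = d)`, then the same model with vp dropped.
5. To test the result, I will separate vp into each rat's mean and regional deviations, add age, sex and blood pressure, and compare lesions with unaffected tissue at similar depth between cortex and ventricle. I will also refit with extended Tofts, because fitting itself may couple PS to vp.
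6. I will tabulate regional vp, its coefficient, and both sets of contrasts with confidence intervals.

I should settle the interpretation now. Without vp, I am comparing leakage per volume of tissue. A lesion excess that persists with vp points towards greater permeability, though it falls short of proof. One that disappears leaves the question open: lesions with fewer, wider vessels could have ample plasma, little surface and leakier walls. Plasma volume is noisy, too. For a true permeability ranking, I would have to divide PS by an independent surface estimate.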